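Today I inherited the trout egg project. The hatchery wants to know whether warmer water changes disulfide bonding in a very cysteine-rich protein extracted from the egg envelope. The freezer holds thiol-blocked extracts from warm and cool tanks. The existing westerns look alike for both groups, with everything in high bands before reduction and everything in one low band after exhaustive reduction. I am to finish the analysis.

Those endpoints cannot settle it, because one bridge or many will keep a subunit in the high bands. I need the middle ground, where loosely attached subunits should come free first. I will try paired extracts at 0, 1, 4, 10 and 30% β-mercaptoethanol, matching concentration, heat and time. The range is a guess, deliberately high because normal reducing buffer may not finish the job. Wherever cool-tank samples show both forms, I will compare oligomer over summed monomer, dimer and oligomer, repeat independently, and report resistance to reduction.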